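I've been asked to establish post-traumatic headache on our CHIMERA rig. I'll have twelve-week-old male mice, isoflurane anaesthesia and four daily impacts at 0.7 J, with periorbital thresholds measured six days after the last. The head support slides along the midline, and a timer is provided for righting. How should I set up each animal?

The recipe fixes how much energy arrives but leaves open where. When an outcome depends on the tissue being loaded, equal doses can look alike overall and still differ in that outcome.

I could slide the support anywhere that gives a good righting delay, but righting only reports loss of consciousness. I might end up with concussed mice and no headache phenotype to study.

Hits over bregma produce periorbital allodynia, whereas the same hits about 5 mm forward leave thresholds near sham, with much the same righting delay. Innervated sutures or head motion might explain it, but neither has been tested. The evidence is thin and gives no sharp boundary, so I'll aim squarely at bregma. I'll position each head by external landmarks, lock the support, and ink the piston to confirm contact. Before committing a full cohort, I'll pilot that position against shams.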